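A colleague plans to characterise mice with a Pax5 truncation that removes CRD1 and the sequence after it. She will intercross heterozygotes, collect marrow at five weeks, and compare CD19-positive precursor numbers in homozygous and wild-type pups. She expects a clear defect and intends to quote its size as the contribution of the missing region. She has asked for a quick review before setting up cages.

The truncation takes out CRD1, and such deletions leave homozygous pro-B cells with about two to three times the normal Pax5. Her groups would differ in protein amount as well as structure. Even a striking defect could be an underestimate, since these alleles perform worse over a null, where protein is closer to normal. The surplus most likely offsets some lost function.

She should keep the intercross and add Δ/+ × +/− matings, then examine Δ/−, Δ/Δ, +/− and +/+ together. Alongside pro-B, pre-B and immature B counts, she needs stage-matched intracellular Pax5 staining. An antibody against residues 154–284 is suitable, with fluorescence corrected for non-expressing cells and divided by the corrected wild-type value. Her pro-B gate must also work without CD19, or it will miss cells in the severest mutants.

The Δ/− figure could err the other way if one weakened copy is inadequate when expression begins, something +/− cannot settle. I recommend approving the expanded design, with both defect sizes quoted beside their protein levels and any disagreement described as dose-dependent.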